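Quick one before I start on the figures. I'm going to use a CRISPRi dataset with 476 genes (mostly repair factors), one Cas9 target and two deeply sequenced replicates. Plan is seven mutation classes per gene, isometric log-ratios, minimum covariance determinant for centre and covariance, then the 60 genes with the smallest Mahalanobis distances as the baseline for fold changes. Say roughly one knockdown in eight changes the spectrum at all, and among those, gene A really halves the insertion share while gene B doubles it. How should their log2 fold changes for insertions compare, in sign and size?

Each fold change is the gene's insertion share divided by the baseline share, so what matters is whether your 60 central genes resemble unperturbed cells. In a library full of repair factors, I'd wonder whether the centre gets dragged towards a common repair phenotype. That would take real effects in something approaching half the library, or a weak shift shared by most genes. With one in eight active, you have about 60 genes that move and about 416 that don't. Minimum covariance determinant fits the tightest half to three quarters of the data, which those inactive genes can fill by themselves. Any active gene that slips into your closest 60 must already look almost unchanged, so it will barely affect the average.

The baseline is therefore sound, and deep sequencing should keep counting noise small. Calculated on the insertion shares themselves, the log2 fold changes should be opposite in sign and about equal in size, near −1 for gene A and +1 for gene B.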